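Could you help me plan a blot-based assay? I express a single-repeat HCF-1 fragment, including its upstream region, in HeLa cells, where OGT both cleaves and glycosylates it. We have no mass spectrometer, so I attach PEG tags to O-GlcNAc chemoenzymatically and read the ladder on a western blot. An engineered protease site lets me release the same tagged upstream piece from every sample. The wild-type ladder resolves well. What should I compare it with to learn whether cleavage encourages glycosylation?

Most people would first change the cleavage-site glutamate to glutamine. Expect that to shift your ladder toward fewer sugars for a misleading reason: the mutant repeat binds cofactor-loaded OGT more tightly and probably sequesters it. This happens before detection, so blots are as vulnerable as spectra.

Block docking instead. Change repeat threonines 17, 19, 21 and 22 to alanine, retaining glutamate 10, and back this up with a repeat deletion. The upstream region can recruit OGT by itself. Keep the glutamine mutant only to examine trapping.

Verify that the mutants remain uncut, and compare their OGT binding with UDP-GlcNAc present. Separate wild-type precursor from product before releasing the upstream piece. In each lane, divide each rung's intensity by the sum of all rungs, including the unshifted band.

Matching ladders for precursor, product, docking mutant and deletion argue that cleavage contributes little. A decrease unique to the glutamine mutant is an artifact, whereas one shared by the other two mutants could mean lost cleavage or lost recruitment. The artifact's size is poorly established, so run independent replicates.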